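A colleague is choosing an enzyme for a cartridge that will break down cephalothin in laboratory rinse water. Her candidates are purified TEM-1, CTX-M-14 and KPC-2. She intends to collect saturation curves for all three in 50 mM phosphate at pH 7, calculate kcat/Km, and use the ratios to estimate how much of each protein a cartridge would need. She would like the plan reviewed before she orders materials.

Sharing one buffer looks fair, but this one handicaps KPC-2. Phosphate inhibits it competitively, with an apparent Ki around 7 mM, leaving its cephalothin efficiency about five times lower than in dilute HEPES with salt. The other two enzymes barely change in efficiency between 10 and 50 mM phosphate. The ratios, and the protein budget built on them, would therefore partly reflect her buffer.

She should measure all three in 10 mM HEPES, 150 mM NaCl and 0.1 mg/mL BSA, pH 7.0. That mixture has effects of its own. It roughly doubles Km for TEM-1 and CTX-M-14, and stronger HEPES raises Km for KPC-2.

She should therefore also run replicated curves for each enzyme across 10 to 100 mM of each buffer, with pH fixed and ionic strength matched using NaCl. If the ratios move, they cannot be carried straight over to rinse water, and she needs rates in the water itself.

My recommendation is to hold the order until she has the HEPES curves and that buffer series.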